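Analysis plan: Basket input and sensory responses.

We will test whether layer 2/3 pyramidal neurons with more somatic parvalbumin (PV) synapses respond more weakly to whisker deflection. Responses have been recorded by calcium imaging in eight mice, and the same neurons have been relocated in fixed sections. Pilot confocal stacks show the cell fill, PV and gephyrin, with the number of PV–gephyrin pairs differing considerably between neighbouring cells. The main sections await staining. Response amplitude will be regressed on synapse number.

The pilot's cell-to-cell spread is a spread in gephyrin pairs, and the share of PV boutons with detectable gephyrin itself varies widely between cells. Overall, about 20–35% of true somatic inhibitory synapses lack the signal, and they tend to be small. A regression on pairs could therefore attribute to synapse number an association that belongs to gephyrin content or bouton size. No uniform correction can remove an error that differs by cell, so we will build the predictor without gephyrin.

1. Sections will be labelled for the fill, PV, VGAT and GABA-A receptor α1, with gephyrin in a fifth channel.
2. An analyst blind to responses and gephyrin will mark all PV-positive, VGAT-positive boutons touching each reconstructed soma. We will repeat this across size cutoffs, because strict ones selectively remove gephyrin-negative boutons.
3. A bouton will count when α1 lies between it and the recorded soma, which guards against bystanders. This confocal criterion requires validation, and its distance limit will be fixed beforehand using shifted-channel controls.
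4. Gephyrin will then be classed as detected or undetected from all planes through each contact. Negative synapses will not be treated as silent.
5. We will report appositions, receptor-confirmed synapses and the gephyrin-positive fraction by neuron and animal.
6. Response amplitude will be regressed on the receptor-confirmed count, with mouse as a random effect. The gephyrin-positive fraction will enter a secondary model as a separate predictor.

We anticipate on the order of 100 appositions per soma, of which fewer than half may show gephyrin. Thresholds will not be altered to raise that share. Dendritic gephyrin at matching depth will serve as the staining control.

Because the underlying evidence is modest and mixed across laboratories, we will check a subset of negative contacts by array tomography. Counts will be described as relative unless that check supports them.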